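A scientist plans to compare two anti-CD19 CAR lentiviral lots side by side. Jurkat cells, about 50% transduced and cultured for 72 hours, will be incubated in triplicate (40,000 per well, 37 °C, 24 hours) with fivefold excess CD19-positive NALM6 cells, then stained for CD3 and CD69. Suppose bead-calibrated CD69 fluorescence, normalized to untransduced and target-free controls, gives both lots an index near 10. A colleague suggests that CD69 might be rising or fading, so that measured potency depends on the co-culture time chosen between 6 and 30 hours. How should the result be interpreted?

I first ask what CD69 should be doing at 24 hours. It appears on Jurkat cells within a few hours of stimulation, is substantial by about six, and generally stays high through the following day while stimulation continues. Here NALM6 cells outnumber the Jurkats fivefold, and Jurkats are poor killers, so the antigen is not going to disappear. Surface protein also accumulates and turns over across hours, smoothing out individual contacts. I therefore expect 24 hours to fall on a broad plateau.

The colleague is right that the absolute index could differ somewhat at six or thirty hours, particularly at the early end. To change this comparison, though, the lots would need materially different time courses that happen to meet at 24 hours. Assuming they encode the same CAR, I see little reason for that. They are tested side by side in the same cell line, at similar transduction, after the same recovery period and against the same targets. Any modest rise or decline should affect both alike, and minutes of difference in staining time are negligible.

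I also consider whether strong stimulation could compress small differences between lots. It could, which limits how finely I would rank them. However, at about 50% transduction most positive cells carry only one or two vector copies, and a substantial loss of functional CAR-bearing cells should still lower the signal.

I would interpret the result as both lots conferring clear, target-dependent activation, with comparable potency at matched transduction within the precision of this assay. The index near 10 belongs to the 24-hour protocol, so I would keep that time fixed and report functional titre separately. A time course is not needed to accept the comparison.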